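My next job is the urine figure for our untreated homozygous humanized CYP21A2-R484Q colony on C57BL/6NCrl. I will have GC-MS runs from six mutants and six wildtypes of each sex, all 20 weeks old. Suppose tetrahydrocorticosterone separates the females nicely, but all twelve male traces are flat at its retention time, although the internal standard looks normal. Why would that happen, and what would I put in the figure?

A compound has to be detectable in healthy controls before it can show a decrease. In this line, urinary tetrahydrocorticosterone can go undetected in wildtype males, so flat traces would not mean that my male mutants are unaffected.

I couldn't give the reason, because it isn't known. Males might excrete little, or the assay might recover or detect it too poorly. A normal internal standard would argue against failed injections without settling that question. I could spike male urine before extraction to check my own method, but I shouldn't write that males don't make the compound.

The useful signal lies on the substrate side. Progesterone accumulates, and one of its metabolites, a tetrahydroprogesterone with three additional hydroxyls, goes up in mutants of both sexes. That gives me an order of work.

1. I'll confirm that the samples are 24-hour metabolic cage collections kept at −80 °C.
2. I'll start with full scans from three or four mice in each of the four groups, rerunning aliquots if only selected ions were recorded.
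3. I'll integrate that metabolite, the pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. I have no grounds to assume that the simpler progesterone metabolites fail.
4. I'll divide by creatinine and compare mutants with wildtypes of their own sex.
5. If a conventional marker does equally well and has an authentic standard, I'll choose it. If only the hydroxylated one works, I'll validate it in new animals. If none does, I'll turn to other mutant-enriched peaks or plasma progesterone.

The legend must call the structure tentative, since another isomer is possible, and explain that these data don't measure male glucocorticoid output. Unless the comparison favours another marker, I'll plot the hydroxylated metabolite for both sexes, add female tetrahydrocorticosterone as support and report the male values as not detected.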